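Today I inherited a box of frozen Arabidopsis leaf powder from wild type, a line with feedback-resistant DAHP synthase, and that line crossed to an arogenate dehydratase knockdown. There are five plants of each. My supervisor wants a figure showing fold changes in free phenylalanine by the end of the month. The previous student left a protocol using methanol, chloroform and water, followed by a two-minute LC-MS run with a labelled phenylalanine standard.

What else in these leaves could end up counted as phenylalanine? Arogenate could, and the cross may have the most. A water partition converts about half of it, which could hide a real drop caused by the knockdown. The labelled standard would never warn me, since it only follows losses.

So the water has to go. I'll extract 30–40 mg for an hour on ice in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, then spin. Each 175 µL of supernatant gets 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. After vortexing and spinning, I'll freeze-dry the top phase and keep it alkaline in 100 µL of 80% methanol with 1 mM NaOH.

The short run worries me too, because arogenate also becomes phenylalanine in the instrument. I'll use zwitterionic HILIC, expect two negative-mode peaks at m/z 164.071, and take the earlier one that matches the standard.

For fold changes I can skip ¹⁵N-arogenate and check conversion against a parallel water aliquot without NaOH. A few percent still converts at pH 10, so I'll be cautious wherever arogenate dwarfs phenylalanine.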